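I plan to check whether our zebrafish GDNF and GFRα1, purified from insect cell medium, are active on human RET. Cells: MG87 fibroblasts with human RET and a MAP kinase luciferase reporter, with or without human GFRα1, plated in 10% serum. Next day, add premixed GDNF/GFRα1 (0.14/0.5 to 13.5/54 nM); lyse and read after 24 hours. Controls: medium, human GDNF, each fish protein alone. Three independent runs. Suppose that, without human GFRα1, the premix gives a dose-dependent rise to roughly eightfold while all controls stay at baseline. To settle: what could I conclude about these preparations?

Let's start with what has to happen for the cells to light up. GDNF binds GFRα1, and that complex brings two RET molecules together to drive MAP kinase. Soluble GFRα1 can do this from the medium, so in cells lacking the human co-receptor we expect a signal only when we supply both working partners.

Could something carried over from the insect medium be responsible? MAP kinase reporters respond to many things, and 24 hours allows indirect effects. But each fish protein alone brings its own contaminants and does nothing. Provided those controls match the top premix concentrations, we would need two individually silent impurities to combine into an eightfold, dose-dependent response. That is far less likely than a known ligand and co-receptor pairing up. Serum is present in every well, so it cannot account for the difference either.

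We should also ask whether the signal really passes through RET, since GDNF and GFRα1 can engage other partners, such as NCAM. That route would have to supply most of a strong response in fibroblasts engineered to report RET activity, which is unlikely. A RET inhibitor or RET-negative reporter line would formally confirm the assignment. The flat human GDNF control is what we expect without GFRα1, and it argues against any useful endogenous co-receptor. That same human GDNF should work in the line carrying human GFRα1.

So we can conclude that both preparations contain functional protein, and that together zebrafish GDNF and soluble zebrafish GFRα1 activate human RET signalling at nanomolar concentrations, without needing human GFRα1. This does not tell us what fraction of each preparation is active, or how its potency compares with the human pair, but it answers the activity question with a yes.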